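A volunteer who keeps picking the poorer of two options looks adventurous, but may be quite the opposite. Once a learning game swaps its rewards, the poorer option is usually the old favourite, so plain habit raises the exploration score.

Similarly, a mouse that learns weakly to blink at a cue can seem to time its blinks badly. Random eyelid twitches make up more of its detected responses and distort the average. Both scores absorb a trait they were never meant to measure.

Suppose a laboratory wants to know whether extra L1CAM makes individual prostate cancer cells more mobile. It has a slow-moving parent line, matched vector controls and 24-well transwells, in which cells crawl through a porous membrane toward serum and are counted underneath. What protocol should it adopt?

This count, too, admits an unwanted trait, because crossing requires leaving one's neighbours. As habit inflates exploration, attachment can deflate apparent movement. L1CAM is an adhesion protein, and crowded cells rich in it probably hold one another above the membrane. The better movers could finish last.

A dense, lengthy assay can thus reverse the answer, although how widely this happens is unknown. Rather than model the extra trait afterwards, as behavioural scientists can, limit its opportunity. Seed about 20,000 cells per insert, however slow the line, and fix as soon as migration is countable, while the cells on top are mostly single. Run 200,000 alongside for the same time. If the two disagree, report both and take the sparse result as the better guide to individual movement.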